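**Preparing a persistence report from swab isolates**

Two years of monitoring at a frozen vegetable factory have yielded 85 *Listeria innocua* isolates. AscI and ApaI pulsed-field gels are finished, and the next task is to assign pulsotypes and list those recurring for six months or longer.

Do not require both profiles. Entire *L. innocua* clones can be untypeable with ApaI, so that filter may delete your main resident. Group every isolate with a good AscI pattern by that pattern. Retry failed ApaI digests once from fresh plugs, alongside a control that ApaI cuts. If the control works, the plug cuts with AscI and ApaI still fails, retain the isolate and enter its pulsotype as the AscI type plus "ApaI non-typeable". Include these types when scoring recurrence, label them as single-enzyme calls and sequence representatives to check relatedness.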